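A Hydra cell drinks by raising a cup of actin and closing it into a vesicle. Gadolinium makes these cups much more numerous in intact animals, yet brings no detectable rise in dye-filled vesicles. The cups may stall, or the vesicles may be too weakly acidic to light the dye.

Malaria cysts in a mosquito's gut can be equally misleading. In the heat, many established infections never reach the salivary glands, so gut counts exaggerate how many insects become infectious. Both counts are taken before the process has finished.

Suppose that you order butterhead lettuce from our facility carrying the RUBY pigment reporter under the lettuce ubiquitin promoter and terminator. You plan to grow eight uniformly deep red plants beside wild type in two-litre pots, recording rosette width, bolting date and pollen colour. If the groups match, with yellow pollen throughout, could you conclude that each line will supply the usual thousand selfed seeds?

Your measurements also stop short of the thing you want. A process can pass every early inspection and fail at a later step, so forecasts from those inspections run high. Pollen corresponds to the cups and cysts, and filled seed to the vesicles and infected glands. You could conclude that growth is normal, but a promise of seed might be twentyfold too generous.

Deep red lettuce with this cassette can grow vigorously and make yellow pollen while setting only 0–50 selfed seeds, apparently through male sterility. We advise staggered sowings of wild type to flower alongside it. From the first flowers, wipe their pollen onto the red plants' stigmas, tag those heads and harvest about two weeks later, expecting tens of progeny per line. If RUBY is only your marker, ask us for the weaker Arabidopsis ubiquitin 10 cassette instead.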